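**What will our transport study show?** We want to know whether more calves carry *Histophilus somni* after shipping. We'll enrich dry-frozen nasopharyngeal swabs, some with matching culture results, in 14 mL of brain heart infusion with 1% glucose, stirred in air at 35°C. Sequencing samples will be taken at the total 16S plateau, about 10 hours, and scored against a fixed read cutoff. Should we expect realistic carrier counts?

**Best answer:** You are judging one species at the moment the crowd finishes. Whenever things develop at different speeds, a single early look confuses "not yet" with "never". In mouse marrow cultures, some progenitors seem poor at making dendritic cells at the usual one-week harvest. Their output peaks after the second week, probably because they have more stages to pass through.

Your 10-hour sample is that one-week harvest, and *H. somni* is the slow lineage. Expect its reads to be understated, with some carriers liable to fall below the cutoff on either side of the journey. It would then be easy to blame the lack of CO₂ and supplements.

In fact, *H. somni* can multiply in your broth. Swab material or neighbouring bacteria might meet its needs, although that is untested. It peaks at roughly 14 hours, some six hours after *Mannheimia haemolytica* flattens, and the four hours beyond your harvest can bring severalfold more reads. Treat that timing as provisional. Take 1 mL from known-positive and known-negative cultures at the outset and every two hours from 8 to 16 or beyond. Graph *H. somni* qPCR for each group, and use the positives' peak as the harvest time for the whole study.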